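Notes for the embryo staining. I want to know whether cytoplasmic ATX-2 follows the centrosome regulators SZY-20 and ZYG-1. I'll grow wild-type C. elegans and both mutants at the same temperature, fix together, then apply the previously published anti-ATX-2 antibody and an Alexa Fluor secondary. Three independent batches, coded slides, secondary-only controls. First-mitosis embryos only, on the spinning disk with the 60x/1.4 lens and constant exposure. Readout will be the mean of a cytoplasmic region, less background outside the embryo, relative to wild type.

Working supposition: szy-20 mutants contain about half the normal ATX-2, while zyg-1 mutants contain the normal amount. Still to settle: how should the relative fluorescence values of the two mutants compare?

With matched stage, fixation and exposure, fluorescence should scale with ATX-2 concentration. Could the diffuse signal be mostly nonspecific binding? Secondary-only slides won't test the primary, but this is an established antibody against a cytoplasmic protein, and nothing suggests it fails here. Any off-target staining should be similar across strains and would pull ratios towards 1. If, say, a fifth of the wild-type signal were background, a true halving would read as 0.6. It would have to dominate to hide the difference.

Expected result: zyg-1 embryos near 1.0 relative to wild type, and szy-20 embryos near 0.5 or slightly above, so roughly half as bright as zyg-1.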